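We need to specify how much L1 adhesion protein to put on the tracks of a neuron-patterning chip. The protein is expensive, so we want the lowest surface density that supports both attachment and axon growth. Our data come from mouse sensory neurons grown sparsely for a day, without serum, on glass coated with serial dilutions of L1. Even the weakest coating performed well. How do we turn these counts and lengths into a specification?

Begin with what produces each measurement. As a rough model, write the response as R = F(ρ, B), where ρ is the density of accessible L1 and B is all other adhesive support. Tracks that rely on L1 require the smallest ρ for which F(ρ, 0) is adequate.

Your coverslips do not establish that B is zero. Glass can support attachment and axons even in sparse, serum-free, one-day cultures, apparently because cells deposit proteins on it. If B alone is enough, any dilution looks adequate, and the specification could be far too low. Coating concentration also leaves ρ unknown.

The decisive requirement is thus to eliminate B by passivating with polyethylene glycol (PEG). The next is to fix ρ with countable anchors. In a hexagonal lattice of spacing d, each anchor occupies (√3/2)d². Since 1 µm² contains 10⁶ nm², one protein per anchor gives ρ = 1.155 × 10⁶/d² per µm², with d in nanometers. The procedure follows from this.

1. Obtain roughly 5 nm gold dots on glass by block copolymer micelle nanolithography, checking every batch by electron microscopy.
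2. Work from near native density down to attachment failure, trying 30, 55, 70, 85 and 140 nm.
3. Treat the exposed glass with PEG-silane.
4. Couple thiol-nitrilotriacetic acid to the dots and load it with nickel.
5. Orient L1 ectodomain through a membrane-proximal His tag, applying 1 µg/mL in PBS overnight at 4°C. Plate after five washes of 15 minutes.
6. Confirm that PEG alone remains essentially cell-free and that staining, cells and axons respect the pattern's edge. Use laminin to verify that the neurons can grow.

Evidence for masking is mixed across laboratories, so measure your own background on bare glass.

Finally, find the adequate range separately for attachment and length, sampling more closely around thresholds and dips. Specify a tested density comfortably within both ranges, and confirm it on the chip, where orientation and uniformity may differ.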